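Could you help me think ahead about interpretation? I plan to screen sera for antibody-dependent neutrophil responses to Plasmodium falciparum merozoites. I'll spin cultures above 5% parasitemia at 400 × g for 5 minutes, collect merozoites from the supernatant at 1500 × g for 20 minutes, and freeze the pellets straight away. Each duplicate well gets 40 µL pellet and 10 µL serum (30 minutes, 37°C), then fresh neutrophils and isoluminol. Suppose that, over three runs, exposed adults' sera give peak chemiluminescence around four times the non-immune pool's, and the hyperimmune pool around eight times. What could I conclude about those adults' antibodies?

I'm picturing what that pellet contains: merozoites, along with hemozoin, food vacuoles and red cell membranes, some of which can stimulate neutrophils directly. But the non-immune wells receive the same material and the same neutrophils, so that stimulation is already in the baseline. To create a fourfold difference, the debris would have to respond differently to exposed adults' serum, and the likeliest reason for that is antiparasite antibody. Some could bind parasite debris, which limits how precisely I can name the target. Anti-red-cell antibodies might affect occasional sera, but are unlikely to explain the whole group.

I also ask whether the sera differ in complement activity, since no heat treatment is mentioned. Storage differences could shift the peaks, but this response is largely driven by Fc receptors, and complement alone is an unlikely source of a graded fourfold and eightfold pattern.

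I would conclude that these adults have antibodies that opsonise merozoite preparations and trigger a neutrophil respiratory burst, giving about half the hyperimmune signal, or roughly 43% after subtracting the non-immune baseline. That demonstrates functional activity, though it doesn't identify the antigens, separate antibody quantity from quality, or establish parasite killing or clinical protection.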